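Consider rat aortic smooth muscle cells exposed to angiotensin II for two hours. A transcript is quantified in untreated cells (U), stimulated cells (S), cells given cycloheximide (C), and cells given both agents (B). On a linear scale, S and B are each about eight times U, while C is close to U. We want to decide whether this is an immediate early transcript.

The natural first move is to divide the surviving induction, B − U, by the normal induction, S − U. Inhibition is then I = 1 − (B − U)/(S − U), which here is zero.

But abundance obeys dR/dt = synthesis − decay, so an endpoint reflects the whole preceding history. Normally, a newly made activator may boost synthesis before newly made repressors end it. Cycloheximide removes both and activates stress kinases. A slower, longer rise can therefore meet the normal curve at 2 h. C can remain low throughout, because that rise still requires the stimulus.

It follows that I must be measured before compensation develops. Locate onset with a 0.5, 1, 2 and 4 h series, then measure all four conditions there and later, using times with significant induction. Substitute B − C for B − U to test an additive drug effect, flagging changed calls.

Conventionally, I persistently below 0.2 indicates immediate early, an early 0.2–0.8 indicates probable second phase, and above 0.8 with C unchanged indicates clear second phase. Our transcript remains unresolved.

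This mechanism is inferred from narrow evidence, so check whether plotted B actually trails S before meeting it.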